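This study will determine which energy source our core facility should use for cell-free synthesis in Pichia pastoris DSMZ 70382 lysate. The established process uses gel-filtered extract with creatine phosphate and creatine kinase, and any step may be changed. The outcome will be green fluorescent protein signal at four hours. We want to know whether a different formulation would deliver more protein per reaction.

The obvious analysis would rank energy sources in our existing filtered extract. That should favor creatine phosphate and could wrongly eliminate fructose-1,6-bisphosphate (FBP), which gives about twice the yield of creatine phosphate in crude lysate. The reversal may come from filtration or from differences in reporter, readout or batch. Because we would be replacing an established process, we will compare complete pairings with those last three held constant.

One lysate will be divided, one half desalted, and the concentrations matched. Each half will be run with 40 mM FBP and, separately, with our creatine phosphate system. All reactions will share one plate and reporter, in triplicate at three magnesium levels including 7.6 mM, with no-template controls. NAD will be excluded because it reduces yield in crude lysate, and cyclic AMP and phosphate because they offer no detectable benefit.

We will subtract the matching control, average the triplicates and compare the four pairings, each at its best magnesium level. Results will not be pooled across lysate treatments. The facility will adopt the highest-yielding pairing.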